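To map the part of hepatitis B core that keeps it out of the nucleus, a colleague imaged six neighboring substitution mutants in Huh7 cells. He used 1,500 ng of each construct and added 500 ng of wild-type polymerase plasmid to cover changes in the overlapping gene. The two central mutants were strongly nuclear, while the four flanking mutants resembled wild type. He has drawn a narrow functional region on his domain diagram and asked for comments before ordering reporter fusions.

The boundaries depend on the four negative results, which are the least secure observations. Polymerase tends to hold core in the cytoplasm, and his ratio was 1:3. Strong phenotypes can survive that pressure while subtle ones fade, making the region look too narrow.

Before ordering, he should repeat the panel below 1:5. Keeping his 1,500 ng of core plasmid, that means less than 300 ng of polymerase plasmid. No published dose-response curve supports a sharp cutoff, so he should try 0, 60, 125 and 250 ng on a central mutant, topping up with empty vector. If nuclear staining declines with dose, he should choose from the low end. Every construct should then be tested at that dose and without polymerase.

Wild type needs its own short dose and time series, as it can be nuclear early or at low expression. Comparisons require matched dose, harvest time and antibody, plus a blot showing similar core levels. Any flanking mutant that is consistently more nuclear than matched wild type argues for widening the region.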